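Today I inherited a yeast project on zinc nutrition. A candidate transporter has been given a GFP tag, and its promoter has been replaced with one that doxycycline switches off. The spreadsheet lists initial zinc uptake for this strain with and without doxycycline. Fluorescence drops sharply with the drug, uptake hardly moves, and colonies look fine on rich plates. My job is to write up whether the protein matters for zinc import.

What does the untreated strain actually represent? It has a foreign promoter and a bulky tag, so it might import zinc poorly before I add anything. Both cultures would share that defect, and their ratio would hide it. Rich plates may supply enough zinc to hide it too.

I need the unmodified parent in the same assay, at the same growth phase and zinc supply, with and without doxycycline. Here the drug turns expression off, so my baseline ratio is untreated engineered uptake divided by untreated parental uptake, both per cell. My depletion ratio is treated divided by untreated uptake in the engineered strain. Their product is the fraction of normal import left, provided doxycycline does not affect the parent. I will put confidence intervals on each.

If the baseline is low, I will report an impaired strain and examine fresh transformants and a tag-only strain. If it is near one, the flat result stands, and a deletion can test whether leftover protein was enough. I cannot tell which applies from this spreadsheet.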